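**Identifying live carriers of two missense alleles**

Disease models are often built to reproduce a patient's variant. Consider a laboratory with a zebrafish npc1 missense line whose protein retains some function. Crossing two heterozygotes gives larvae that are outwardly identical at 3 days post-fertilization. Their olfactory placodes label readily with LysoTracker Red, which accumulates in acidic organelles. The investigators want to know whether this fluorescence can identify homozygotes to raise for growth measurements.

Uptake and retention of a dye are different properties. Even larvae completely lacking npc1 function are only slightly brighter than their siblings when staining ends, so immediate inspection is a poor test of a milder allele. Null mutants are recognized by retention. After about two hours without dye, their placodes remain bright while those of siblings have faded.

To apply this principle, incubate larvae in 1 µM LysoTracker Red for one hour in darkness, rinse three times, and transfer them to dye-free egg water, kept dark at 28.5°C. The time spent there creates the contrast, and rapid rinsing is no substitute. Once wild types stained in parallel have faded, larvae with strong placode fluorescence are the candidate homozygotes.

The approach rests on limited evidence from a null allele, and partial function may weaken or abolish the distinction. A new line therefore needs calibration. Score individuals after one, two and three hours, then genotype both bright and dim animals. Choose the interval by the fraction of selected larvae that are homozygous and the fraction of all homozygotes captured.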